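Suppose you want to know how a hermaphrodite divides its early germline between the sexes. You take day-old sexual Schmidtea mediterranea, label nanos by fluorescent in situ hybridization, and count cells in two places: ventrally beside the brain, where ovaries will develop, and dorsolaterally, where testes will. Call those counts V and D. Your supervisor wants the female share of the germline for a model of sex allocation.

You might write V/(V + D), but V is roughly 2.5 times too big. Some 60% of those ventral cells lack piwi-1 and are probably somatic, whereas D needs no correction, so the error won't cancel. Costain for piwi-1 and calculate the share from double-positive cells. Using klf4l would lose almost half your female germ cells. If you cannot restain, report 0.4V/(0.4V + D) as an estimate. That factor rests on limited evidence and applies only to this age and strain, so check it in matched hatchlings when you can.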